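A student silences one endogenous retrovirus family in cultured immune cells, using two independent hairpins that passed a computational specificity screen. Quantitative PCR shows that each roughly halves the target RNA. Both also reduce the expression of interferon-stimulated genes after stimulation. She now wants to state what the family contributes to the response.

Question 1. Her priority is to measure retroviral families she did not target. How should she do it?

Answer. She picks about five that her cells express or induce, including distant relatives with no hairpin match. She clusters each family's aligned copies and designs primers to conserved regions, excluding any that amplify the target. She tests each hairpin in resting and stimulated cells, with controls lacking reverse transcriptase. The remaining fraction is 2^(−ΔΔCt), normalized to reference genes and non-targeting cells.

Question 2. Why are a clean screen and two concordant hairpins insufficient?

Answer. Both address silencing through sequence matches. Losing one family's double-stranded RNA could weaken interferon or NF-κB signaling and thereby reduce transcription of other families, whichever hairpin is used. This explanation is unconfirmed, and nobody should assume the spread occurs in every system.

Question 3. What may she conclude?

Answer. If others decline, the phenotype follows a reduction in several families, and her target may supply little of the active RNA. She may call a family spared only when its confidence interval excludes a meaningful decline.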